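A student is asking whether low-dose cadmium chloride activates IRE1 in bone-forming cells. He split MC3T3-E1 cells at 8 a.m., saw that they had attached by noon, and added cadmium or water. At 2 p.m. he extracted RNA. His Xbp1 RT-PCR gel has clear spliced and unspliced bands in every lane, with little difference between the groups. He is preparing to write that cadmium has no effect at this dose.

Question 1. Most people would subtract the water control from the cadmium value and report the remainder. Why does that fail here?

The control cells were not at rest. Ordinary replating makes MC3T3-E1 cells splice Xbp1 substantially, with a maximum around 6 hours and a return to baseline by 24 hours. He harvested at the maximum. Subtraction assumes that the plating and cadmium responses add, which may be untrue as splicing approaches saturation. A weak effect could be hidden, so his gel leaves the question open.

Question 2. How should he repeat the experiment?

Above all, he should seed at least 24 hours before adding cadmium, since attached cells have not necessarily recovered. Dropping trypsin would not help, because the response is linked to spreading. Plastic without tissue culture treatment reduces spreading but removes only about half of the splicing.

He should choose a density that stays subconfluent despite daily doubling, use the same surface and plating time throughout, and record both. Cadmium and water wells should be harvested together, with a positive control given 2 mM DTT for 6 hours. He should then amplify across the 26-nucleotide intron, measure the spliced (S) and unspliced (U) bands, and calculate S/(S + U). His report should give the control fraction as well as the fold change.

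Question 3. How will he know that he waited long enough?

His water controls should resemble a subconfluent culture left alone for about 48 hours. If they splice more, he needs a longer recovery. The course between 9 and 24 hours is unmapped, so any shorter wait needs checking. He would sample untreated cells at 3, 6, 9 and 24 hours and at his proposed dosing time, in three independent experiments, and dose only after splicing has settled. A low early value may just precede the rise.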